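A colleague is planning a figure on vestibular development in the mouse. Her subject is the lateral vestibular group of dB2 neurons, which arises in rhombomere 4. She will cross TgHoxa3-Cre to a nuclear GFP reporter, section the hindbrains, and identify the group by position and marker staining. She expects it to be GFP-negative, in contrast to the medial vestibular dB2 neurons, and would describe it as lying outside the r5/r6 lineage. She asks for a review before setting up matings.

Start by comparing the birthplace of the target cells with the territory where the driver is unreliable. These neurons come from r4, and that settles the review in her favor.

TgHoxa3-Cre negatives cause trouble when cells could have come from r6. At E11.5 this line recombines only part of that segment, whereas MafB-Cre recombines all of it. An entire population can go unlabeled, as happens with the dB2 neurons beside the nucleus ambiguus, which are most likely born in caudal r6. For a group of unknown origin, she would need a driver with verified full coverage before excluding r5/r6.

Her group, however, is born on the rostral side of r5, a whole segment away from r6. More complete recombination of r6 has no bearing on it, and an absence of GFP would correctly reflect its origin. She can follow her usual procedure:

1. Cross TgHoxa3-Cre to the reporter and genotype the offspring, keeping Cre-negative littermates to establish background fluorescence.
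2. Collect hindbrains at an age when the lateral and medial vestibular groups can be distinguished, and cut sections at matched levels.
3. Identify the lateral dB2 neurons by position and marker staining before viewing GFP, so that the reporter does not influence which cells are counted.
4. Confirm that the medial vestibular dB2 neurons are labeled in the same animals. This shows that recombination and detection have worked.
5. Calculate the labeled fraction for each animal by dividing the number of GFP-positive lateral dB2 neurons by the total number of lateral dB2 neurons scored.

The plan needs no additional driver. She should set up the TgHoxa3-Cre matings and, if the lateral group is unlabeled while the medial group is labeled, report it as outside the r5/r6 lineage, in agreement with its r4 origin.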